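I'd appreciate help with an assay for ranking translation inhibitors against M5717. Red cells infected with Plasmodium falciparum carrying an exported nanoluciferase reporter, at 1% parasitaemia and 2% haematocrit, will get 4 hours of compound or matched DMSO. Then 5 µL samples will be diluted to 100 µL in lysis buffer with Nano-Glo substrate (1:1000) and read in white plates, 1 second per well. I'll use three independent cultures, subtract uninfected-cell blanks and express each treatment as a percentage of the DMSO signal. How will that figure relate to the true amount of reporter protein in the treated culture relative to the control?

I start with the reporter, which may sit in the parasite, the vacuole, the red cell or, after leakage, the medium. Sampling resuspended whole culture into lysis buffer collects all of these, so I leave little behind.

Next the enzyme meets substrate, and I wonder whether 1:1000 is lean enough for bright wells to exhaust it, compressing the differences. Five microlitres holds roughly a million red cells and ten thousand parasites. Even at a generous hundred thousand reporters each, I get roughly 20 pM enzyme against micromolar substrate. At a few turnovers per second, ten minutes consumes around one percent. Subsaturating substrate lowers brightness but preserves proportionality to enzyme.

Finally, the photons must escape. Haemoglobin absorbs some blue light, but matched haematocrit makes that the same fractional loss in every well, so it cancels.

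I therefore expect the blank-corrected percentage to track the true relative amount of active reporter closely, given similar delays before reading: 50% signal means about half as much. A dilution series of control lysate into uninfected lysate would confirm the range. That amount includes reporter made before dosing, so even complete translation arrest will leave a floor above zero.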